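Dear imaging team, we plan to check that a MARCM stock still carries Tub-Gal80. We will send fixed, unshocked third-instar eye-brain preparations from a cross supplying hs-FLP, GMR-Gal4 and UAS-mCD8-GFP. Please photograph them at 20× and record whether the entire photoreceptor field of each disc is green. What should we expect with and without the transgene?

Thanks for the details. You are using a repressed state as the negative, and such states often retain some signal. Indeed, Bolwig's nerve is green in this genotype even with Gal80, so one bundle will probably be visible in each optic stalk. That misleads people when a single fibre can count as a positive.

Your criterion is the entire photoreceptor field, which one nerve cannot imitate. It will be present in both classes and cannot move a sample between them. Expect a green field without Gal80 and an essentially dark field with it. Send the slides, and we will score them as requested.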